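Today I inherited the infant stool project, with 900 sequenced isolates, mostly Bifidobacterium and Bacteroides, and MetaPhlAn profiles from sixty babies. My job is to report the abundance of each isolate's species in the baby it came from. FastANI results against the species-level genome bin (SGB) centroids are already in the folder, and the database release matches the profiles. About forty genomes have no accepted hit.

A quick merge could give every isolate in a bin a false zero, or a neighbour's abundance. Matching releases won't prevent that, because marker detection and whole-genome similarity can choose different SGBs.

So I need MetaPhlAn's own verdict. I'll draw perhaps four genomes at random from each bin, excellent hits included, turn each into simulated reads, and rerun the babies' pipeline unchanged. If all four return the same different SGB, the whole bin takes it. If they conflict, I'll test and label every member. The forty leftovers get the same run and whichever SGB it assigns.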